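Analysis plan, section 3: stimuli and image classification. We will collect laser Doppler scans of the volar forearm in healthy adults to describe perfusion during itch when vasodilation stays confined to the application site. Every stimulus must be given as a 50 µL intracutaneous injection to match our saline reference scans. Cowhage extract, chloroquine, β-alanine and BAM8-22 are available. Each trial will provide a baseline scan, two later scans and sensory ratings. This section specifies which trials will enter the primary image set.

The primary set will use β-alanine (8.9 mg/mL) and low-dose BAM8-22 (0.04 mg/mL), which cause itch without widespread flare when injected. Cowhage extract is excluded. Although cowhage spicules are nearly flare-free, injection enlarges the vasodilated area roughly tenfold, probably by reaching deeper mechano-insensitive C-fibres. Chloroquine is excluded because it also flares when injected. A small local erythema will not disqualify BAM8-22. Because supporting evidence is limited, we will pilot both agents against vehicle and histamine, and review trials exceeding about 1 cm² or peaking below 1 on the 0–10 itch scale.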